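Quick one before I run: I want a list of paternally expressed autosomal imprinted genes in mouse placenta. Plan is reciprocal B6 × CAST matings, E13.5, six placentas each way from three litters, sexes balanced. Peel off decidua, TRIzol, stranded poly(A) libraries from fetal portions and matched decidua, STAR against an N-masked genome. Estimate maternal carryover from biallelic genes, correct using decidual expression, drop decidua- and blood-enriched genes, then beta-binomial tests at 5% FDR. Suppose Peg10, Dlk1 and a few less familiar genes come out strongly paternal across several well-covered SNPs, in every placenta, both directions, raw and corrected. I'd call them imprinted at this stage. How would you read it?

We need to ask whether any step could make the father's allele look dominant in both cross directions. Dissection is the obvious suspect, because peeling leaves some decidua and maternal blood behind. Those tissues contribute maternal RNA, however, so they would mimic maternal expression and weaken a paternal signal. They might cost us genes, but they should not create these hits.

The correction could push the other way, since subtracting too many maternal reads would make a biallelic gene look paternal. Here the bias is already strong in the raw counts, so that explanation fails. Dropping decidua- and blood-enriched genes may shorten the list, but it does not change the allele counts of those remaining.

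Next we follow the RNA. TRIzol has no plausible preference for parental origin. Poly(A) selection could favour one strain's transcript if the strains use different polyadenylation sites, and some B6 mapping advantage can survive N-masking around indels. Both effects follow the strain, as do ordinary regulatory variants, so the favoured allele would look paternal in one cross and maternal in the other. Agreement across several well-covered SNPs argues against a faulty variant call, while stranded libraries separate overlapping antisense transcripts.

Could the different uterine environments or misassigned sex-chromosome reads imitate imprinting? The first would need a strong reversal of allelic preference between mothers, which is a stretch. The second should vary with sex, and placental X inactivation favours maternal expression anyway. Consistency in every placenta also makes random monoallelic expression unlikely, and Peg10 and Dlk1 reassure us that the parental labels are correct.

I would go ahead as planned and call these genes, including the unfamiliar ones, imprinted and paternally expressed in E13.5 placenta of these crosses. The risk of an artefact producing this whole pattern is low, and I am confident in that reading.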